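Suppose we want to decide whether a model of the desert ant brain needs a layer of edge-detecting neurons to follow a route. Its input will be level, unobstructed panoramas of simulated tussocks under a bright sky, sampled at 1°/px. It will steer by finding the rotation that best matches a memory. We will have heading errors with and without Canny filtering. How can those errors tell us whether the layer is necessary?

Start with the match. For current view C and memory M, the chosen heading minimises

D(θ) = Σ [C(x + θ, y) − M(x, y)]².

With a uniform sky of intensity s, the pixel pairs fall into three groups. Sky against sky contributes nothing, terrain against terrain contributes (t₁ − t₂)², and sky against terrain contributes (s − t)². Thus the best rotation can depend on s, which we can change without detecting any edges.

The algebra does not identify the best s. In these tussock views, however, setting s = 0 raises greyscale from about the worst encoding to the level of Canny. Beating raw pixels therefore cannot establish that edge neurons are necessary.

Define a third input by zeroing the sky in both C and M. For each input, let R be the sideways displacement at which 10% of locations have errors exceeding 22.5°. Under identical conditions, the gain attributable to the layer is

G = R(edges) − max[R(raw), R(zeroed)].

Report all three scores. Include the layer if G is clearly positive, and otherwise build the route follower on the stronger pixel input.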